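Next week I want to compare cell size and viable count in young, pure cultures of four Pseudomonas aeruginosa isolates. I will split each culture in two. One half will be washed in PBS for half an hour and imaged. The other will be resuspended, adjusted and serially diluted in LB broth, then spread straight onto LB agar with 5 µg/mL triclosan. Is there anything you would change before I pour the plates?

The detail that matters is that only the cells going to the microscope meet PBS. P. aeruginosa is undercounted on LB-triclosan agar after roughly 30 minutes in that buffer, to a degree that differs among strains. The cells you will count are pure cultures handled entirely in LB, which prevents this loss. Keep the two halves separate, and spread the dilutions without delay so that growth in the broth doesn't inflate the numbers. Pour the triclosan plates as planned and calculate the viable counts normally.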